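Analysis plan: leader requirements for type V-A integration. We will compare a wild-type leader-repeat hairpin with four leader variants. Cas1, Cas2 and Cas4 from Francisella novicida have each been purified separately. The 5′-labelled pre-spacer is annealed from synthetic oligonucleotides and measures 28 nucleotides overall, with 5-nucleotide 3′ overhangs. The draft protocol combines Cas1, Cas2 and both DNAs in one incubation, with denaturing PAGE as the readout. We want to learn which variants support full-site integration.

Order of addition matters when Cas4 must shorten long 3′ overhangs. With separately purified type V-A proteins, Cas1 can suppress that cleavage, and micromolar Cas4 then has to act alone first. Our pre-spacer already falls within the preferred 27–29 nucleotides overall, with overhangs of 4–6. Nothing needs trimming, so the single incubation will proceed as drafted. Pretreatment with Cas4 would only risk eroding the overhangs, and full-site integration fails when they drop below 3 nucleotides.

1. We will confirm annealing of the pre-spacer on a native gel.
2. We will prepare 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20.
3. Each tube will receive 10 nM pre-spacer, 1 µM Cas1, 5 µM Cas2 and 150 nM of one hairpin together. Excess Cas2 favours full-site integration, so its concentration will be the same throughout.
4. Every run will include the wild-type hairpin as the positive control, along with reactions lacking Cas1 or lacking target.
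5. After 30 minutes at 30 °C, we will stop the reactions with EDTA and proteinase K.
6. We will resolve the samples by denaturing PAGE beside size markers, assigning half-site and full-site products from the lengths predicted for each hairpin.
7. We will divide each product's background-corrected signal by the total signal in its lane, then compare each variant with the wild type on the same gel. We will perform three independent runs and report every value.
8. We will sequence junctions before making claims about insertion position or orientation.

If a variant gives no product while the wild type works, we will conclude that it impairs integration under these conditions. If the wild type also fails, we will check the integrase and DNA preparations before interpreting any variant.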